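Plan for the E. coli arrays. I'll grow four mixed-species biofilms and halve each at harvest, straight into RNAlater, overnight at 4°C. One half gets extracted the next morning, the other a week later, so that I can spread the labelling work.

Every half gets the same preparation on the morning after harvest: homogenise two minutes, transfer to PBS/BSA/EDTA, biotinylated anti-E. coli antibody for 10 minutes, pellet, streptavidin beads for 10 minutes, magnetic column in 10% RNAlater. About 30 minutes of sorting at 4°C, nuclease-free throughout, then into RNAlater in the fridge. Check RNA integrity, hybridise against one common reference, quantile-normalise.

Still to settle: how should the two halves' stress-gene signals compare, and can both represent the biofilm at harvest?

Let's draw the two timelines and see where they part. Both halves spend the night in RNAlater, both are sorted the next morning, and both go back into RNAlater. We are therefore comparing about a week of extra refrigeration, plus the extraction and labelling day. That storage is within RNAlater's normal range, so we expect little decay. The common reference won't cancel a labelling-day effect on the sample channel, but with the same reagents that should be modest and is unlikely to single out stress genes.

Now, could sorting itself rewrite the profile? If it did, both halves would change together, so their agreement couldn't reveal it, and neither the reference nor quantile normalisation would remove it. We have to judge that from the state of the cells. Live E. coli, homogenised and moved into fresh buffer, could respond within minutes. Ours have first soaked overnight in concentrated salt that precipitates proteins and halts metabolism. Dilution does weaken that protection, but a substantial stress response would need the cells to recover their energy supply and resume transcription within about half an hour at 4°C, in buffer with essentially no usable food. That is unlikely. Some RNase activity could return, but cold, EDTA and the short exposure all limit it, and our integrity check would show gross damage.

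So we expect closely matching stress-gene signals, with no systematic rise in the later half, and both halves can reasonably represent the biofilm's E. coli at harvest. That confidence rests on stabilising before sorting. We should keep the pieces thin enough for RNAlater to penetrate quickly, keep the homogeniser cold, and compare halves within each biofilm. If we want direct evidence on handling, we can compare sorted and unsorted portions of an RNAlater-treated pure E. coli culture, but the plan can go ahead as written.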